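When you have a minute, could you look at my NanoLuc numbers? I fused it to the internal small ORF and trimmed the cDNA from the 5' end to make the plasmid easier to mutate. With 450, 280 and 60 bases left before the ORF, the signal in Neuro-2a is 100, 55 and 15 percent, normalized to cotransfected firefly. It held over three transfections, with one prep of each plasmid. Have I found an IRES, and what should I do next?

Not on this evidence. My first bet is a cryptic promoter in the cDNA, making short capped transcripts in which your ORF comes first. Trimming that promoter would give just this graded loss. Next is cryptic splicing that removes upstream start codons, followed by differences in RNA stability or prep quality. Native upstream sequence can also sometimes help scanning ribosomes recognize an internal start, so trimming may let more pass it. An IRES is possible, but DNA transfections alone can't establish it.

The quickest test is to delete the vector's promoter and enhancer from all three constructs and run them beside the originals and a promoterless NanoLuc control. Use two fresh preps of each, since your repeats haven't tested prep variation. Substantial remaining signal with the same ranking points to a promoter. Losing the signal is less conclusive, because a cryptic promoter may need the vector's enhancer.

Then transfect the series as capped, polyadenylated RNA made with unmodified nucleotides, alongside firefly mRNA, and read at four to six hours. If the length effect disappears, check transcription and splicing by 5' RACE and RT-PCR on plasmid-transfected cells. An effect on start recognition can also shrink with RNA delivery, so if transcripts are intact and similarly abundant, tag a downstream ORF in another frame. More of that product as NanoLuc falls points to a skipped start. If the length effect persists, compare RNAs carrying a nonfunctional A-cap and a 5' hairpin, using the EMCV IRES and an unrelated sequence of equal length as controls. Activity well above the negative control would support an IRES. Otherwise, test for a skipped start here too.

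Keep all 450 bases for your mutagenesis, and check public CAGE data over them. A native start site there could explain how your microprotein is normally made.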